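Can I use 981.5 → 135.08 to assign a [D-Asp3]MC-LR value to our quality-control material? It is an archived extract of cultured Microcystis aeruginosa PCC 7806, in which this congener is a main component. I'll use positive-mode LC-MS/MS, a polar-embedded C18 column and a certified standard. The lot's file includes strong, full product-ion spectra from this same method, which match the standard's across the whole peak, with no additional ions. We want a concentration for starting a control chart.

The detail that matters is that this very extract already gives the same full product spectra as the standard, at good signal and across the entire peak. Your transition is fine for this material.

It goes wrong in samples containing dmAdda variants, isomers that lack a methyl on the Adda backbone. They overlap [D-Asp3]MC-LR on polar-embedded C18 and share both its precursor and its 135.08 fragment, so they get counted with it. They reveal themselves through 553.3, 361.2 and 585.3 rising together beyond anything in the standard. Your spectra would have recorded those ions, and they show nothing extra. That fits with the variants being undetected in cultured PCC 7806. Your analyte is also abundant, whereas the interference matters most when it is scarce.

So carry out an ordinary value assignment.

1. Prepare calibrants from the certified standard, covering the concentration you expect to inject.

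2. Mix the extract well and dilute replicate aliquots into that range, recording each dilution factor.

3. Run blanks, calibrants and aliquots together. Confirm the retention time, and cite the filed spectra for the identifying fragments 539.3, 375.2 and 599.4.

4. Integrate 981.5 → 135.08 consistently throughout, and apply your usual checks for carryover and matrix effects.

5. Fit the calibration line. For a linear fit, the extract concentration is (area − intercept) ÷ slope, multiplied by the dilution factor.

6. Repeat on separate days according to your normal control-chart procedure, and calculate the mean and standard deviation.

You have no reason to move to 539.3 as quantifier, which would require its own validation and solve nothing in this lot. Nor do you need to label the result as summed isomers. Field samples run with this control will need their own fragment comparison, but for the control itself, quantify on 135.08 and chart the value as [D-Asp3]MC-LR.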